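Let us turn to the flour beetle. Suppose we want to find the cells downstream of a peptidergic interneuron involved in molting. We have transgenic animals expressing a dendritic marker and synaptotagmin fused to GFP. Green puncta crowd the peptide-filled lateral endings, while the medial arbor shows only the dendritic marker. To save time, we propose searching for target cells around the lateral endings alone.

That search could miss real partners. Tagged synaptotagmin can mainly follow peptide-containing dense-core vesicles, so bright lateral endings do not prove that it would reveal clear-vesicle synapses medially. Express tagged neuronal synaptobrevin, nsyb::GFP, and compare it with peptide staining in single cells. Medial puncta without peptide would suggest that this dendrite also transmits. Confirm by serial immunogold electron microscopy, looking for clustered clear vesicles opposite a postsynaptic thickening. The bias is inferred from one class of fly neurons, so keep medial output unresolved until you have checked the beetle itself.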